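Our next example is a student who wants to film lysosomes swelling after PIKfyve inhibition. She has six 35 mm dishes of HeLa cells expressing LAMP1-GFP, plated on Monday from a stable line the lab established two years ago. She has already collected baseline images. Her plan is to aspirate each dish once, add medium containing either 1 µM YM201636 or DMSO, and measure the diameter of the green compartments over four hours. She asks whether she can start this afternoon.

She can, and her plan needs no changes. Some of you heard a fluorescent construct mentioned alongside YM201636 and wanted to add washes, so let us recall when those are needed. This drug can precipitate readily with transfection reagents. A single aspiration leaves some reagent behind, and the cells may then receive less dissolved drug than you intended. Had she delivered that construct with a lipid reagent yesterday, I would tell her to wash every dish at least three times with complete medium before dosing.

But where did her GFP come from? It comes from a stable line made two years ago. Any reagent used then has long since been removed by passaging, and these dishes have received none. There is no residue for the washes to remove.

So she dilutes the drug into fresh, warm complete medium, matches the DMSO concentration in her controls, and changes the medium once. She starts the clock as the drug goes on, films both groups with the same settings, and compares each dish with its own baseline.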